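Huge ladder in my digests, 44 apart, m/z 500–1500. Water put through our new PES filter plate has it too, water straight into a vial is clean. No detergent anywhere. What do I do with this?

That looks like PEG leaching from the new plate, where it can be left over from membrane manufacture. Switch to regenerated cellulose, which is generally much cleaner, or return to your old plate. Polypropylene filter plates can shed similar polymers. Check any replacement with a water and acetonitrile blank.

If you must use the PES plate, prewashing may clear it.

1. Spin three to five well volumes of water through, discarding each. If needed, start with 20 to 50% methanol, provided the plate tolerates it.
2. Collect one more water wash and run it. Also run water that has only touched the collection plate, in case that is the source.
3. Once the blank is clean, load samples before the membranes dry, and check recovery with a standard.
4. If the ladder persists, change plates.

Flush the column to waste and check a blank before resuming. Repeat affected digests if you need quantitation, because PEG can suppress signal even in MRM.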